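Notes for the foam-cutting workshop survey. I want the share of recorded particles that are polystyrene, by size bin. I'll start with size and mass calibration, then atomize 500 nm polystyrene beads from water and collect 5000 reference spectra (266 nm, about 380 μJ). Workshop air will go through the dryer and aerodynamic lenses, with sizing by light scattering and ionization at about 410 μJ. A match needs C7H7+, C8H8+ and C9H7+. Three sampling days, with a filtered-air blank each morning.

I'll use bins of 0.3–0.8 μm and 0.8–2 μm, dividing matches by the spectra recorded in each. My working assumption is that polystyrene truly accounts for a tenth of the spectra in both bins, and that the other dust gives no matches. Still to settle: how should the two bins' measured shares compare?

The reference spectra come from compact, nearly pure 500 nm spheres. Applying them to workshop dust assumes that its polystyrene absorbs at 266 nm and breaks into the same ions despite differences in size and form.

Size could matter if larger particles were ionized too incompletely, or smaller ones gave too little signal, to show all three peaks. However, both the absorption and the fragments arise from the styrene repeat unit, which is identical at every diameter. Even a 0.3 μm particle contains roughly a hundred million such units, and a 2 μm particle need only be partly ablated to give ample ions. A twofold difference between bins would require at least half the recorded polystyrene spectra in one bin to lose a principal fragment. Changes in intensity are likely, but losses on that scale are not, since the rule requires only presence and the pulse energy is just 8% above the reference.

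Foam also differs from beads in shape and history, but its cells are far larger than these particles, so the debris consists of solid pieces of cell wall with minor additives. If a hot wire is used, condensed styrene oligomers should give much the same fragments. Irregular shape and size do affect lens transmission, optical detection and laser hit rate. Those losses occur before a spectrum is recorded, however, and the assumed tenth is already a share of recorded spectra. They would matter only when converting to airborne concentrations.

With no matches from other dust, the two bins should show about the same share, each near 10%, or slightly below where weak spectra miss a marker. Running beads near 0.3 and 2 μm would quantify any small difference in recognition.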